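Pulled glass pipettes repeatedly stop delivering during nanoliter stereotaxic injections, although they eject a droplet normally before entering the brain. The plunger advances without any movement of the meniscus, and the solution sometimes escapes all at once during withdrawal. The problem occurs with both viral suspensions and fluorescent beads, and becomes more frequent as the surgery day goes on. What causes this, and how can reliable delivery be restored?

Most likely tissue or blood is plugging the tip while trapped air absorbs the plunger's travel, then releases the dose on withdrawal. Worsening through the day suggests dried residue or a seal drawing in air.

Fit a fresh pipette, beveled to about 20 to 30 µm, backfill it with bubble-free mineral oil, and replace worn seals. Open the dura, rinse away blood, overshoot by 50 µm and pull back. Inject at 30 to 60 nl/min and wait five to ten minutes. Keep the tip in saline between sites, and briefly spin suspensions to remove aggregates.

To distinguish the causes, eject into saline. Lag or continued flow means air, while a prompt response implicates tissue plugging. If the meniscus stalls, stop, relieve the pressure before withdrawing, and change pipettes. Check affected animals for deposits along the track.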